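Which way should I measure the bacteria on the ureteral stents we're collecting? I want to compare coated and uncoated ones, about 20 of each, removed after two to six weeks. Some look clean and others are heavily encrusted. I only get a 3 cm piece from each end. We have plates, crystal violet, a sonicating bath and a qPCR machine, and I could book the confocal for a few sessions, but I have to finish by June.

I'd use sonication and plate counts, reported as CFU per cm. Crystal violet also stains encrustation and possibly the coating.

1. Rinse each piece gently in PBS, keeping kidney and bladder ends separate. Photograph it and score encrustation.
2. Cut off 1 cm and fix it for confocal imaging of a few representative stents.
3. Slit the remainder lengthwise, crush any crust, and cover with 2 mL PBS. Vortex for 30 seconds, sonicate for 5 minutes and vortex again.
4. Plate tenfold dilutions on blood and CLED or MacConkey agar the same day, reading at 24 and 48 hours.
5. Freeze the remaining sonicate for 16S qPCR, useful for culture-negative or antibiotic-exposed stents.

Process an unused stent of each type as blanks. Compare log counts per patient, accounting for dwell time and antibiotics.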